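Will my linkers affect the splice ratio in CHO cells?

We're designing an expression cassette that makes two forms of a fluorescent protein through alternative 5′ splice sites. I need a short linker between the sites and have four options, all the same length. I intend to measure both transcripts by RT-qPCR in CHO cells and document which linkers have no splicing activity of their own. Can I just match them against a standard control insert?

Accepted answer: Matching one insert only shows that your linker behaves like that insert. Both could be suppressing the intron-proximal site. This happens with a published control in human 293T minigenes, where supposedly inactive sequences differ among themselves. For hamster cells, treat it as a risk to check.

To support "no activity", build six to nine unrelated comparison inserts of the same length, avoiding exonic enhancers, exonic silencers and conserved intronic motifs. Transfect these and your linkers in one triplicate experiment, then work out distal / (distal + proximal). Set aside, and document, any comparison insert that turns out to have a motif and shifts accordingly. Leave unexplained extremes showing.

Compare each linker with the group mean using a t test at p < 0.01, and see where it falls relative to the group's spread and most suppressive member. Falling short of that member doesn't make a linker inert, since weak suppressors can too.

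You'll learn how consistent your baseline is, though there's no proof this gives more accurate labels. Choose the linker nearest the group's center, and report the spread with it.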